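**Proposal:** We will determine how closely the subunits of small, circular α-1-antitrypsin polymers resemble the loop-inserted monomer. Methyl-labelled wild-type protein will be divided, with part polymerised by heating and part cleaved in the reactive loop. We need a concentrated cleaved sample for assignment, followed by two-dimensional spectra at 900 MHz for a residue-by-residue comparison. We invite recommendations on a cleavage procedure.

**Review:** The proposal speaks of "the" loop-inserted monomer, but that control will be whatever the chosen procedure makes it. Procedures tend to be picked for yield, and when the most productive one gives a slightly different molecule, the difference is easily reported as a finding about the test sample.

Your need for concentrated material will point you towards Glu-C, which antitrypsin does not trap. Its cut falls at P5–P4, however, four residues before the canonical site. The truncated strand perturbs two sets of methyls at the bottom of sheet A by up to about 0.3 ppm. You would underestimate the resemblance, and might ascribe the shortfall to the strain of closing a ring.

Use Glu-C only for the assignment sample. Make the comparison sample with chymotrypsin, which cuts at P1–P1′, and budget for much of it becoming covalent complex. Following a pilot, digest overnight at 37 °C with bovine chymotrypsin and antitrypsin at a molar ratio near 1:1.5. Inhibit the protease, purify by anion exchange at pH 8.0, and check by SDS-PAGE that neither complex nor intact monomer remains. Transfer the assignments, beginning with peaks within 0.05 ppm in ¹H, and measure the polymer's differences from this product in matched buffer at 328 K.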